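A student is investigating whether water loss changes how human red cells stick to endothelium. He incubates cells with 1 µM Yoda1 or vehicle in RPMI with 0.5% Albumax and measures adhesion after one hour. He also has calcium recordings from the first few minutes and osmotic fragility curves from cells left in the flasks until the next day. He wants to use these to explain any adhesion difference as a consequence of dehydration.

**1. Can the next-day curves establish that the cells were dehydrated during the adhesion test?**

They cannot. In this medium, dehydration at this dose emerges at about 6 hours, and fragility generally matches vehicle through about 3 hours. An adhesion difference at one hour would probably precede measurable water loss. Calcium rises within minutes, so those recordings cannot date the water loss either.

**2. Which experiment would test his explanation?**

He should measure adhesion and fragility together at 1, 3, 6 and 24 hours, always against the same donor's vehicle sample. Dehydration makes ΔC50 = C50(treated) − C50(vehicle) negative, where C50 is the tonicity at half-maximal lysis. Cells given 1 µM Yoda1 for 30 minutes in saline with 2 mM calcium supply a positive control, because they dehydrate within that time.

**3. What if adhesion changes before fragility does?**

He should consider other consequences of PIEZO1 activation. Because the timing evidence is sparse and small early losses could escape detection, he should also measure one-hour pellet water as (wet mass − dry mass)/dry mass, corrected for trapped medium.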